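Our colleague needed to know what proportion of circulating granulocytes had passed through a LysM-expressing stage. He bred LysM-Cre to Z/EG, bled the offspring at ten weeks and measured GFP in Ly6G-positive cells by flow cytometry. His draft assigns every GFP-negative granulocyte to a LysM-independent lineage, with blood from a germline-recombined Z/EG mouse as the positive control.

The control recombined in the germline, whereas LysM-Cre acts late in blood development. It shows that recombined Z/EG can be expressed, but leaves open whether myeloid cells can still recombine it. This randomly inserted transgene can stay methylated and unrecombined despite Cre exposure, so even PCR showing an intact allele would not rescue his conclusion.

He should cross LysM-Cre to ROSA26-YFP, which changes both locus and promoter, set gates on Cre-negative blood, and compare labelled granulocyte fractions mouse by mouse. A negative counts only if the reporter both recombines with Cre acting at that late stage and is expressed in ten-week granulocytes.

Another driver alone would inherit the same weakness. In the postnatal nose, for example, CAG-CAT-EGFP can leave olfactory receptor neurons dark among labelled neighbours under both P0-Cre and Wnt1-Cre, although P0-Cre with ROSA26-lacZ reveals a subset. The cause there may differ, and experience across laboratories is mixed, so he should test his own colony before revising the draft.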